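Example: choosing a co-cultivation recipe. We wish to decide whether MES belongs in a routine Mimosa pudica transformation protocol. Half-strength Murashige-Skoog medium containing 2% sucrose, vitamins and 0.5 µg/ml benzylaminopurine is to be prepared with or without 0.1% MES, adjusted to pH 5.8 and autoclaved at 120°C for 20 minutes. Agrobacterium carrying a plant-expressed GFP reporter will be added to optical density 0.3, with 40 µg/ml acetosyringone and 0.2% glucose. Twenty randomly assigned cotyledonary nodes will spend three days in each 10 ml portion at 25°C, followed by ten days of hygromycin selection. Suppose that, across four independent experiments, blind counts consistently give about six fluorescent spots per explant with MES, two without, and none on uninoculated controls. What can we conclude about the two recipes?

The obvious reading is that the MES recipe gives about three times as many GFP-expressing spots per explant. Random assignment, blind counting and four consistent experiments support the difference, while the blank uninoculated controls argue against autofluorescence.

One might wonder whether autoclaving shifted the pH of the unbuffered medium, so that the two media began co-cultivation at different values. A shift of roughly a few tenths of a unit is plausible, and Agrobacterium virulence induction is sensitive to pH. That would matter if we were claiming that MES acts specifically by holding pH steady during the three days. But we are choosing between recipes, each prepared as it would be in routine use. If MES helps by limiting a shift during sterilization, that is part of its benefit, and it will recur whenever the medium is made this way.

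The obvious reading holds. Include 0.1% MES in the co-cultivation medium, adjusted to pH 5.8 before autoclaving, and expect roughly threefold more fluorescent spots after ten days of selection.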